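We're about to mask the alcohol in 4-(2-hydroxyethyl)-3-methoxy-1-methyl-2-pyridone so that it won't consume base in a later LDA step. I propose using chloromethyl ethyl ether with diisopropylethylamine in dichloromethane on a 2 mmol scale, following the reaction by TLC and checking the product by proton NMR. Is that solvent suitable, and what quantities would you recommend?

Dichloromethane suits this job. Solvent becomes critical when a pyridone has a ring NH and can be protected at either of two sites. In 4-formyl-3,6-dimethoxy-2-pyridone, your conditions mostly alkylate nitrogen, and silver carbonate in benzene does so exclusively. Because that isomer's derivative won't undergo the subsequent LDA addition to a ketone, DMF is used there to obtain the O-ether.

Your ring nitrogen already carries a methyl group and cannot compete. What remains is an everyday protection of a primary alcohol.

Dissolve the 2 mmol of substrate in 6 mL of dry dichloromethane, add 4 mmol of diisopropylethylamine and cool in ice. Introduce 3 mmol of chloromethyl ethyl ether dropwise, keeping this volatile carcinogen inside the fume cupboard. Let the mixture warm and stir until the alcohol spot has gone, overnight if necessary. Quench with aqueous sodium bicarbonate, then separate, dry and chromatograph. The proton spectrum should show a new two-proton singlet near 4.7 ppm along with the ethoxy signals. Proceed with the solvent and base you chose.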